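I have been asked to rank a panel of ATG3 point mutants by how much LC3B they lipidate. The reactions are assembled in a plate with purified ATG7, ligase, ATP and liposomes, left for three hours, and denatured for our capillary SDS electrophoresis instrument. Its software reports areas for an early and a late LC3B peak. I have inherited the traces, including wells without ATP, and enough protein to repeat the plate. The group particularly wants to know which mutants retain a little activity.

If I simply report the early peak's share, I could credit a dead mutant with residual activity. ATG7 AMPylates LC3B without any help from ATG3, and that soluble intermediate can migrate with LC3B-II on gels. I don't know whether our capillary resolves them, and two peaks give me no reason to assume so. The wells without ATP cannot tell me, because neither species forms there.

Could I subtract one blank from everything? No, because active ATG3 may consume the intermediate, leaving a different amount with each mutant. I need to separate the species while the membranes are intact, which means fresh reactions.

1. I will preclear the protein stocks by centrifugation and include controls lacking ATG3, ATP or liposomes. The one lacking ATG3 matters most, since it shows what a completely inactive mutant would look like.
2. Before denaturing anything, I will transfer the reactions to ultracentrifuge tubes and spin at roughly 180,000 × g for 30 minutes.
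3. I will immediately draw off each supernatant completely. It holds unmodified and AMPylated LC3B, while the conjugate stays with the pellet.
4. I will make both fractions up to the same volume in matching sample buffer, analyse equal amounts by volume, and integrate baseline-corrected peaks within the detector's linear range.
5. I will calculate **% lipidated = 100 × early pellet peak / all LC3B peaks in both fractions**. The early supernatant peak counts only toward the total.
6. I will check sedimentation with a fluorescent lipid, spinning longer or switching to flotation if recovery is poor.

I will call a mutant active only if its early pellet peak reproducibly exceeds those without ATG3 or liposomes. The early supernatant peak's share of total LC3B will estimate the error in the original approach. If that share is negligible for every mutant and control, we can keep using the plate directly.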